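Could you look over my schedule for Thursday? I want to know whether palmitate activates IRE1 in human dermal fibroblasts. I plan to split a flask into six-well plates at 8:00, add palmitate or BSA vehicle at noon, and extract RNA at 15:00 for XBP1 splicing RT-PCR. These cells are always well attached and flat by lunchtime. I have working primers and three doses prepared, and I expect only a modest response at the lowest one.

Replating alone can trigger Xbp1 splicing as cells attach and spread. In mouse MC3T3-E1 cells, it is substantial, peaks around 6 hours after plating and returns to baseline by 24 hours. Your harvest falls at 7 hours, so a raised background could hide the low-dose response. BSA wells would reveal that background, but subtracting it is unreliable because splicing can saturate. Dissociating with EDTA alone does not prevent it.

Here is what I would do.

1. Seed on Wednesday morning, at least 24 hours before dosing, on identical plates and sparsely enough to stay subconfluent.
2. Dose on Thursday and harvest palmitate and BSA wells together. Include a positive control given 2 mM DTT for 6 hours.
3. Report spliced/(spliced + unspliced) band intensity for every group, alongside fold changes.
4. Compare your controls with a subconfluent culture undisturbed for about 48 hours, and lengthen recovery if they are higher.

The effect is not established for your fibroblasts. Check beforehand by sampling untreated cells at 3, 6, 9 and 24 hours and at your dosing time, in three independent experiments.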